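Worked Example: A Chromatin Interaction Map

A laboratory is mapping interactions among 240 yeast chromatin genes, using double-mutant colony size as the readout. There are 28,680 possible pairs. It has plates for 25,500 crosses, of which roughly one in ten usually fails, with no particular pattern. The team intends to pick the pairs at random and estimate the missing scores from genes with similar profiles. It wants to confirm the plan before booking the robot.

A hasty redesign around a reference panel would leave a whole block of this map unmeasured to solve a problem it does not have. Crossing a random panel against every gene can help when half or more of the pairs will be missing. The likely reason is that, with N genes at coverage f, scattering leaves two genes only about Nf² shared partners, which at low coverage makes similarity hard to judge.

Here, 25,500 attempts should yield about 22,950 scores, or 80% of the map. That is comfortably above the approximate 60% threshold for scattering. Two genes will share around 154 partners, well over half of a complete profile. The team should go ahead as planned.

1. Draw 25,500 pairs uniformly at random, make the crosses, and record failures as missing.
2. Set aside a random sample of successful scores, perhaps 1,000. Exclude them from all similarity calculations, features and fitting. Coverage remains above 75%.
3. Rank each gene's neighbors by Euclidean distance over shared partners. Adjust for their number, for example by dividing the summed squared differences by that number before taking the square root.
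4. For pair A–B, collect A's scores with the five nearest neighbors of B measured against A, and the corresponding five scores for B.
5. Add 25 scores between A's neighbors and B's neighbors, moving down both rankings to skip gaps.
6. Fit a linear regression on these 35 features using the measured training pairs, and predict the rest.
7. Correlate the predictions with the scores set aside. Expect positive interactions to be harder to recover than negative ones.

Network and genomic features are likely to add little at this coverage. Findings on screen design vary between laboratories, so if a comparable dense map exists, confirm the choice by repeatedly hiding 20% of it under each design.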